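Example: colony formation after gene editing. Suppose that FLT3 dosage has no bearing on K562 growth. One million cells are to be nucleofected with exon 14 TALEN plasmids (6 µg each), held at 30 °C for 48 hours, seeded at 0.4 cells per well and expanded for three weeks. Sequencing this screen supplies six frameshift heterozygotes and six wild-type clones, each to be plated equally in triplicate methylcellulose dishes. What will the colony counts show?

If FLT3 dosage is irrelevant, the misleading outcome would be a consistent colony deficit in the heterozygotes despite equal plating and agreement among triplicate dishes. Working backwards, its cause would have to be something that travels with the edited genotype and that the wild-type clones do not share.

The first candidate is the stress of editing and cloning. However, both groups come from the same screen, so both experienced nucleofection, 48 hours at 30 °C and growth from single cells. The unmatched step is the cutting itself, since the heterozygotes certainly sustained a break, whereas some wild-type clones may have received little nuclease. To lower the counts, that difference would have to persist through three weeks of expansion, roughly twenty doublings. Break repair and checkpoint delays last hours to days, the plasmids are diluted away, and K562 lacks functional p53. Badly damaged cells would mostly fail to become clones at all. A lasting stress effect is therefore unlikely.

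The second candidate is a heritable change invisible to exon sequencing, such as an off-target mutation, a large rearrangement or a pre-existing difference between K562 subclones. Any of these could make an individual clone form colonies poorly. To shift the group convincingly, however, harmful changes would have to recur in several of the six heterozygotes while sparing the wild types. Paired TALENs need two correctly spaced binding sites, making frequent cutting of a growth-limiting off-target improbable, and pre-existing variation should fall on both groups alike.

The counts should therefore be similar for heterozygous and wild-type clones, with overlapping ranges and no systematic genotype effect. Individual clones will probably differ more than replicate dishes do, so the comparison is between six clone means in each group. An occasional poor clone may appear, but editing is unlikely to mimic a requirement for FLT3.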